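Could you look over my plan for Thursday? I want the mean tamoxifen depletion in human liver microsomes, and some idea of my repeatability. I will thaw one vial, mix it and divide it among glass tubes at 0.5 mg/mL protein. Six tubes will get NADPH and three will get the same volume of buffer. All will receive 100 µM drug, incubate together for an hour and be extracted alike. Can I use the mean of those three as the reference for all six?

Yes. A common control misleads when it stands in for a different preparation, as with liver and CHO microsomes, which lose very different amounts of tamoxifen without metabolism. Your tubes all come from one vial and receive identical handling, so they have the same expected background loss.

For each reaction, calculate 100 × (mean parent without NADPH − parent with NADPH) / parent added. Report the mean, the scatter and the measured concentrations, calling any difference within scatter unresolved. Go ahead with your nine tubes, plus a routine microsome-free blank.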